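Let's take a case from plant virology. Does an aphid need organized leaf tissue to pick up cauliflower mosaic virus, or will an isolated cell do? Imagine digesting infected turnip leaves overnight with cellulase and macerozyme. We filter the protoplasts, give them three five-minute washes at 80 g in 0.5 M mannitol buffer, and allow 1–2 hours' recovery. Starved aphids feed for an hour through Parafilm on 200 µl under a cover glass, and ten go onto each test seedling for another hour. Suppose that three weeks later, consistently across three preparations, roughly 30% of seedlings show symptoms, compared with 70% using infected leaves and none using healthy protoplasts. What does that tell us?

The main alternative to consider is that your aphids picked up virus released from broken cells. If each wash leaves roughly 5–10% of the liquid behind, three washes dilute the digest a thousandfold or more, and 80 g will not pellet free virions. Some cells will burst afterwards, but their contents disperse. Assuming roughly 100,000 protoplasts of 30 picolitres each, 10% lysis releases 0.3 µl into 200 µl, a dilution of about 700-fold. Transmission needs both virions and the helper protein P2, so that dilute medium should be a much poorer source than a punctured cell. Feeding aphids the final supernatant would confirm this, but I doubt it explains 30%.

Timing could also affect the comparison. Protoplasts settle onto a membrane beneath them within minutes, and acquisition takes only brief probes, so an hour is ample. Aphids continually gain and lose this virus, however, and probing differs between leaves and Parafilm. Treating them as independent, your figures imply about 3.5% success per aphid from protoplasts and 11% from leaves. Neither group is saturated, but differences in access or cell condition could easily produce that threefold gap.

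Your result therefore indicates that organized leaf tissue is not required, and that isolated infected cells can supply transmissible virus. The healthy controls argue against contaminated aphids or symptoms caused by feeding alone. Leaves are the better source under these conditions, although the difference does not establish a specific role for tissue organization.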